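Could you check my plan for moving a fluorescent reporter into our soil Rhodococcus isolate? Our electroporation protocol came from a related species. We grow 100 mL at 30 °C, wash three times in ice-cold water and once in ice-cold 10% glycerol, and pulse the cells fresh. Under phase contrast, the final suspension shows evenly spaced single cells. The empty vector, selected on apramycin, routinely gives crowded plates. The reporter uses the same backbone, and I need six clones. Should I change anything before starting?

Keep your protocol, including the cold washes. A borrowed cold protocol becomes a concern when a soil actinomycete clumps during washing and then transforms poorly, probably because clumps shield cells from DNA and expose them unevenly to the pulse. Room-temperature washing is worth trying in that case. Your final suspension consists of single cells, however, and the backbone already transforms well, so you have no reason to change.

1. Grow 100 mL in your usual medium at 30 °C to your usual harvest density. Meanwhile, chill the water, glycerol, cuvettes and centrifuge.
2. Harvest as usual. Wash three times in ice-cold water and once in ice-cold 10% glycerol, resuspending fully each time.
3. Resuspend in your normal final volume of cold 10% glycerol, keep the tube on ice, and use the cells promptly.
4. Set up three equal aliquots. Add the reporter to one, the same amount of empty vector to another, and no DNA to the third. Use low-salt DNA to avoid arcing.
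5. Pulse all three at your established settings, add recovery medium immediately, and allow your usual recovery time at 30 °C.
6. Spread undiluted and diluted samples on your usual apramycin plates, record the fraction of the recovery mixture on each, and incubate until colonies can be picked.
7. Calculate efficiency as colonies ÷ (micrograms of DNA × fraction plated), and confirm that the no-DNA plate is blank.
8. Restreak about ten reporter colonies and check them by PCR. Retest resistant colonies that come up negative, because colony PCR can miss true transformants.

If the empty vector performs normally and the reporter does not, examine the reporter's DNA preparation and insert, since the control will have shown that the cells were competent.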